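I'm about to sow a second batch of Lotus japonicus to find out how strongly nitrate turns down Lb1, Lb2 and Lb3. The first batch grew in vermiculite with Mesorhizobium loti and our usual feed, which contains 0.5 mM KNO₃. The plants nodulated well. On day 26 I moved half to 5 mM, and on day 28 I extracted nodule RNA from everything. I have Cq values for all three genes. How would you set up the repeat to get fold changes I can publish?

Take the nitrate out of your feed first. Good nodulation does not mean leghemoglobin is unaffected: two days at 0.5 mM can remove roughly one to two thirds of these transcripts, so your controls may already be repressed.

Raise the new batch without nitrogen from inoculation. On day 26, assign plants to 0, 0.5 or 5 mM KNO₃, or to 5 mM KCl. Harvest together on day 28 and compare each gene with the zero group. Label your first batch as low versus high nitrate. The effect of continuous 0.5 mM is uncertain, so keep some extra pots on the old feed to measure it.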